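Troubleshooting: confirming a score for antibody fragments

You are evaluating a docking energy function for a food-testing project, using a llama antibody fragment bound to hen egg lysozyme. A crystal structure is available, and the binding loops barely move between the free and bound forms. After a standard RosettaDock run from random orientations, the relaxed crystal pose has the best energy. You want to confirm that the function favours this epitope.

The usual first move is to add decoys, polish the top clusters, or check that two halves of the run agree. None rules out basins that were never reached. Each trajectory explores only its own neighbourhood, so even 100,000 starts can overlook an epitope that scores better than the true one.

Change the search to unbiased, low-resolution, rigid-body replica exchange, available through RosettaScripts. Temperature swaps let the fragment detach and settle elsewhere.

**Prepare.** Scan temperatures and keep three, ranging from mostly bound to mostly unbound, with overlapping energy distributions and swaps accepted about 25% of the time. Measure each protein's largest centre-to-surface distance, add the two plus 8 Å, and apply a harmonic penalty to centre separations beyond that.

**Sample.** Start four independent simulations at random, each lasting five million steps. Save poses and try swaps every 1,000 steps. Limit the contact reward to −10 Rosetta units in two simulations only, balancing the bias towards large interfaces against loss of local detail.

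**Refine.** Exclude the hottest level and poses whose low-resolution interchain score exceeds +10. Refine all survivors without ranking them. Apply the same protocol 1,000 times to the same monomers overlaid on the crystal complex.

**Inspect.** For both sets, subtract the separated partners' energy from the complex's and plot this against interface RMSD. Native recovery is the number of decoys under both the reference's median energy and its 75th-percentile RMSD. Look for repeated binding and unbinding, matching regions across simulations, and dense funnels rather than lone points.

**Decide.** Accept the function for this target if sampling converges and the native is clearly lowest. Reject it if any search finds a clearly deeper wrong basin. Otherwise, leave the question open. How often this test passes faulty functions is unknown, so cross-check with ZDOCK poses refined identically, remembering that this is a gentler test.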